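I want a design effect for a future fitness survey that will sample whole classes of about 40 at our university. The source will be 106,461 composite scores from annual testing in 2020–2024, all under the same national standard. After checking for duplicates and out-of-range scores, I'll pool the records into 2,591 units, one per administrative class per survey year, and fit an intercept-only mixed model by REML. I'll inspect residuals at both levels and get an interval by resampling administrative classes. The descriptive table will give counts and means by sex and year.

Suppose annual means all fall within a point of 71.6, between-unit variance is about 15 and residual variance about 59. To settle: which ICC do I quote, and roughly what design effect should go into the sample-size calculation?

Quote an ICC of about 0.20, for students in the same class in the same year, and use a design effect of about 9.

The ICC is 15/(15 + 59) = 0.203. With classes of 40, the design effect is 1 + 39 × 0.203, or about 8.9. Multiply the simple random sample size by this and round up to whole classes. A requirement of 400 students, for example, becomes roughly 3,600, or 90 classes.

Pooling five years could inflate the between-unit variance, because the intercept-only model counts year differences as differences between units. However, annual means within a point of 71.6 can contribute at most about 1 of the 15 variance units. Removing all of that would give an ICC of 0.19 and a design effect of 8.5, which hardly alters the plan.

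Resampling whole administrative classes keeps their repeated years together, so the interval allows for that dependence. Report it beside the ICC, and carry 9 into the calculation.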